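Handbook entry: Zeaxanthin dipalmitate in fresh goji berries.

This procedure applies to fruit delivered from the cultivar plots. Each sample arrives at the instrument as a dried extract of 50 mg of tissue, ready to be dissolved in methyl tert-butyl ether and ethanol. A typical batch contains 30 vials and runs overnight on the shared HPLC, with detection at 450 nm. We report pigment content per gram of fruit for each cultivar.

1. Set the autosampler to 20 °C. At 10 °C, this ester can lose roughly a tenth of its signal hourly, probably by crystallizing, even in this solvent.
2. Confirm that extraction included 0.1–0.2% butylated hydroxytoluene, which controls oxidation without chilling.
3. Dissolve residues just before analysis in 0.3 mL of the ether, then add 0.6 mL of ethanol and filter. Too little ether lowers the signal.
4. Before the first batch, inject the richest extract hourly for the full run length, because stability depends on concentration and matrix. Proceed once areas show no trend.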